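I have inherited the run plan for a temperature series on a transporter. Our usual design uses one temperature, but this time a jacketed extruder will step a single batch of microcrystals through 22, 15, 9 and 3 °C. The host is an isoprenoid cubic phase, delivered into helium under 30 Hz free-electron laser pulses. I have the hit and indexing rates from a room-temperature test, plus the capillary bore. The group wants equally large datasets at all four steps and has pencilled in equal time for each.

I should allocate time by indexed frames per collected frame at each temperature, after measuring the stream while the pulses are striking it. The bore will not tell me its thickness. Chilled cubic phase can grow stiff, extrude wider and pile up instead of snapping off. That puts more crystals in the beam, perhaps doubling the hits. Overlaps then reduce the indexed share, but usable frames still arrive faster, so equal time could leave my warm datasets short.

First, I will check that the loaded medium is cubic down to 3 °C. Some isoprenoid hosts manage that, whereas monoolein can crystallize below about 17 °C. A crystallized matrix would void this plan.

Second, I will film the interaction point at every step and average dozens of diameters, because lumps fluctuate. Bench extrusion would understate the widening. Dividing each mean by the warm mean gives r.

Third, assuming randomly scattered crystals, I will turn the warm hit fraction H into λ = −ln(1 − H) and predict each colder one as 1 − exp(−rλ). A brief pilot will correct these rough figures.

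Fourth, I will calculate the single-crystal share of hits, −(1 − H)ln(1 − H)/H, from each measured H. At 40% hits it is about 77%. Indexing far below that would send me looking for false hits or damage.

Fifth, I will divide the target pattern count by each pilot's indexed yield to get the frames required. If overlaps dominate, I will try multi-lattice indexing before dilution, since single-crystal yield climbs until about 63% hits.

Finally, I will inspect unindexed hits for superimposed lattices and compare merging statistics on equal pattern counts. A diffuse 4.6 Å band shows fluid chains without proving a cubic phase, while sharp wide-angle rings mean crystalline lipid or ice.

Support for this behaviour is limited, so I will measure the middle temperatures too instead of interpolating.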